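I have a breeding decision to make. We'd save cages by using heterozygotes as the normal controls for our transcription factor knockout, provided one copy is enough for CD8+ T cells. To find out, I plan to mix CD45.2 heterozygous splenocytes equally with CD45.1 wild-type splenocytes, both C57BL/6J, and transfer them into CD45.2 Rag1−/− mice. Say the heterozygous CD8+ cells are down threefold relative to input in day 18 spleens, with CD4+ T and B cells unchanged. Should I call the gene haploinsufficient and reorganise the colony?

That pattern would not justify it, because two intact copies produce it too. In the transfer you describe, wild-type CD45.2 CD8+ cells fall severalfold behind CD45.1 cells while CD4+ T and B cells keep pace. The gap ranges from roughly twofold to tenfold, so you must measure it alongside your heterozygotes.

1. Prepare two 1:1 mixtures with one CD45.1 suspension, using heterozygous cells in one and CD45.2 wild-type littermate cells in the other.
2. Give each intravenously to five sex-matched hosts at the same dose, say four million cells, and harvest together.
3. For each mouse's CD8+ cells, calculate log2[(CD45.2/CD45.1 on day 18)/(CD45.2/CD45.1 injected)].
4. If the wild-type mean departs from zero, begin by subtracting it from the heterozygous mean. This treats the gene and background effects as multiplying, which is still an assumption.

If the difference has a confidence interval tight around zero, use heterozygotes as controls for this assay. If a clear deficit remains, breed wild-type controls, and swap the donor markers to see whether it follows genotype before calling it haploinsufficiency.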